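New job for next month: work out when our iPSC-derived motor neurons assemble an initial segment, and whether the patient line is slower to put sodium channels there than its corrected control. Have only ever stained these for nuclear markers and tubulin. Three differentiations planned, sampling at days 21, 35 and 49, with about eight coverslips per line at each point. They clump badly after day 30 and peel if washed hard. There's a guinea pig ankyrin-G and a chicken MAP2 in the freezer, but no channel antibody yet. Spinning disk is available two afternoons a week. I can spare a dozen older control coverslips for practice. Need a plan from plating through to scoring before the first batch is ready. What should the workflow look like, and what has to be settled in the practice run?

I'd use ankyrin-G to define the initial segment, then score sodium channels within it, separating late assembly from late channel recruitment. Order mouse pan-Nav (clone K58/35) now, plus cross-adsorbed secondaries.

Plate both lines at matched density, around 30,000 to 50,000 cells/cm², on polyethyleneimine and laminin, and feed by half changes. Astrocyte co-culture is the fallback for clumping.

The practice run must settle fixation, since Nav staining is easily lost. Split your dozen between 2% PFA for 10 minutes, 4% for 10 minutes and cold methanol for five, including a control without Nav antibody for each. Block in 5% goat serum with 0.2% Triton, apply primaries overnight at 4°C (try Nav at 1:200 and 1:500), and wash by partial exchange. Choose whichever preserves both signal and attachment, then lock your imaging settings and thresholds.

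At each age, stain three or four coverslips per line together, keeping the rest against peeling. Take 60x stacks of about 50 unclumped neurons per line, selected on MAP2 alone. Check motor neuron purity with ISL1 on a spare.

Score blind for the fraction with an ankyrin-G segment, the fraction of those with Nav, segment length and Nav intensity. Weak staining can undercount one line more than the other, so confirm any Nav deficit with another antibody or fixative (glyoxal may help, but test it on controls first). Differentiation is your replicate. Add day 14 if possible, since assembly may be well underway by day 21.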